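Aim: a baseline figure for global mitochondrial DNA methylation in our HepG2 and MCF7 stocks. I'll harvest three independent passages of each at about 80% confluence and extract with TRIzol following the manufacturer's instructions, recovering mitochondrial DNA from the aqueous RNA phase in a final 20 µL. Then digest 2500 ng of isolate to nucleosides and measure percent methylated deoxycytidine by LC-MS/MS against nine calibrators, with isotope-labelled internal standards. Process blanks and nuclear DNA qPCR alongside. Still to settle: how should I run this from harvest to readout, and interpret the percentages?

TRIzol sends most large DNA to the interphase and organic phase, while some small mitochondrial DNA can remain with the RNA. Methylation could conceivably influence that split, but partitioning depends mainly on pH, length and topology. Even 1% methylation adds only about 70 methyl groups to a molecule of roughly ten million daltons, so appreciable selection is implausible.

Quantity deserves more attention, because the 2500 ng will be almost entirely RNA. At roughly 0.02 pg mitochondrial DNA and 20 pg RNA per cell, it would contain about 2.5 ng mitochondrial DNA at full recovery. That gives around 2 pmol deoxycytidine, and 2 fmol methylated deoxycytidine at 0.1% methylation. Sensitive instruments can measure this, but incomplete recovery may leave only an upper limit.

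Nuclear carryover matters most for interpretation. If nuclear DNA is roughly 4% methylated, a 10% share of the recovered DNA contributes 0.4 percentage points. The planned qPCR addresses this, provided it is expressed by mass and is sensitive to picograms, which favours a multicopy target.

The plan is therefore workable. Harvest matched cultures, avoid the interphase generously, precipitate, wash and dissolve in 20 µL without DNase treatment. Reserve an aliquot for nuclear qPCR, adding a mitochondrial target to confirm recovery on the first preparation. Digest with enough enzyme for the whole RNA load, include the labelled standards, and separate ribonucleosides from deoxynucleosides chromatographically. Calculate 100 × 5mdC/(dC + 5mdC) for each passage, and report it alongside the nuclear share and quantification limit. Estimate the nuclear contribution using each line's total DNA methylation. Expect a low percentage, attributing only a clear excess over that contribution to mitochondria and otherwise reporting an upper bound.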